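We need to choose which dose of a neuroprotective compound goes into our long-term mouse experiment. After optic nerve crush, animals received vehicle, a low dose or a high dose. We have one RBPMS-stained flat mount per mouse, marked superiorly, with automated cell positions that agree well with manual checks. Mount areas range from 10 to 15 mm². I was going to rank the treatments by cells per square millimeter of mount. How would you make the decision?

First recalculate every density over one anatomical territory that survives in all mounts from all three arms. Your range of areas suggests uneven loss of the outer retina's rim, where ganglion cells are scarce. Losing a fifth of the area at half the mean density inflates the result by about an eighth, so the arm with the most fragile tissue could look best protected.

Express tissue positions as distance from the optic disc and angle from superior. Within narrow concentric bands, remove the gaps made by relief cuts, keeping cells attached to their positions and treating folds and holes as missing. Unroll the bands into centered rows, overlay the maps at the disc, and retain their overlap. For each mouse, divide cells in the overlap by its area.

Choose the dose from each arm's difference against vehicle, with confidence intervals and tolerability in mind. Show the original densities too, since a benefit that fades after restriction suggests unequal coverage. Inspect the small mounts' edges, because shrinkage or smaller eyes could also explain their size. Protection outside the overlap remains untested.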